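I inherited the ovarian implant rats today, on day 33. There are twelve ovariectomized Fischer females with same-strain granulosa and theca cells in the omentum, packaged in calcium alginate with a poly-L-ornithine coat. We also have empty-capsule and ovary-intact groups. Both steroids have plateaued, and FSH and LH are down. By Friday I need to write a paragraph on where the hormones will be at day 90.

A quick forecast would extend the plateau, or add a progesterone rise from luteinization, and could miss a loss of estradiol alone. With this construction, estradiol may turn downward around day 40-60, though remaining above untreated levels. Progesterone can stay flat and gonadotropins low, and the capsules can come out whole, viable and barely fibrotic.

I will present that as a possibility to be tested. Nobody knows why labs get different outcomes, and calcium beads injected uncoated beneath the skin can keep going for about three months.

My priority is therefore booking weekly estradiol assays, with the other hormones, right through day 90. I will calculate R = (T90 − C90)/(T30 − C30), where T and C are the treated and empty-capsule means on those days. Stable secretion puts R close to one.

If estradiol sinks by itself, my first suspect is the gel, so I want early and late explants for von Kossa staining. I would then propose parallel strontium and calcium groups with matching blanks. Strontium may prevent deposits and decline, but evidence is sparse and calcification remains an unproven cause.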